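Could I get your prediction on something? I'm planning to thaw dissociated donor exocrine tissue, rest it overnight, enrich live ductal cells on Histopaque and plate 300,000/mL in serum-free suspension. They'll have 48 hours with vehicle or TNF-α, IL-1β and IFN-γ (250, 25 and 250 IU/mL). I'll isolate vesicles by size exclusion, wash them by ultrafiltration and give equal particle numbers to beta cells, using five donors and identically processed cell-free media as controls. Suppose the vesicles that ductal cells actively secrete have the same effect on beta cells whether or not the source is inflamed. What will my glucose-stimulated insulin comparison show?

Let's work backwards from the readout. We measure insulin in the medium at low and high glucose, which reflects beta cell number, secretory function and any leakage. If the secreted vesicles act alike, a difference needs something else that survives purification and is unequal between the arms.

Material from dying cells is our strongest candidate. Apoptotic vesicles overlap secreted ones in size, so neither the column nor the particle counter distinguishes them, and cell-free medium cannot control for them. But how unequal would they be? Thawing and serum-free suspension will cause some death in both arms, after the rest and gradient have removed many of the initial casualties. Ductal cells are also comparatively resistant to cytokine killing, and generally respond to this sort of exposure with inflammatory signalling. To shift our result, the cytokines would need to add substantial death, and the extra particles would need a distinctly different effect on secretion. Both are possible, but I would expect a modest addition to a shared background. Counting live and dead cells at harvest would show whether that expectation holds.

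Next we consider cytokine carryover, since this mixture can impair beta cells directly. These proteins are roughly 17 to 51 kDa, far smaller than vesicles, and size exclusion followed by washing should reduce them by orders of magnitude. Our processed cytokine medium would reveal any active free residue.

Finally, leftover acinar proteases or islet insulin could disturb the measurement. Their soluble forms face the same purification, and both arms start from the same donor material, so neither should create a consistent gap.

We should therefore expect similar basal secretion, stimulated secretion and stimulation indices with inflamed and control vesicles, with donor scatter but no consistent direction. Both might differ from the cell-free controls if ductal vesicles have an effect of their own.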